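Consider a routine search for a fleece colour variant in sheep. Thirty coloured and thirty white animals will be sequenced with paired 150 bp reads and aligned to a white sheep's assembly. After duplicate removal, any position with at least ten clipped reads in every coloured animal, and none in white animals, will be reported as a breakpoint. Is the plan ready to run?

The filters test whether a signal is reproducible, while the report asserts where it originates. These can come apart whenever observations are matched to an incomplete standard, because something unrepresented gets the same wrong assignment each time.

Any sequence peculiar to coloured sheep is unrepresented here. Its reads could attach to a short repeat elsewhere, lose their unmatched ends, and pass every filter. The report would then place a break in intact DNA. This occurs in cattle and is reasonable to suspect in sheep, although its frequency is unknown.

The plan needs a verification stage, since precise, trait-linked clipping does not establish a breakpoint. Call the positions candidate sites. Span each by long-range PCR in contrasting homozygotes, allowing for unexpectedly large products, and sequence these with long reads. Amend the assembly with the recovered allele and map again. Accept that allele as the full explanation only if every original cluster disappears.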